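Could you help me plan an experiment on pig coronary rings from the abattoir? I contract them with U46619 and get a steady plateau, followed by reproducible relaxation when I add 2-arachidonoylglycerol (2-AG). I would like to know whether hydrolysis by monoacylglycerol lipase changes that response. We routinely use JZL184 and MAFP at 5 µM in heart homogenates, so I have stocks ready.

First find out how much inhibitor your rings tolerate. At 5 µM, either drug might lower tension itself, which you would wrongly credit to preserved 2-AG. Try 300 nM JZL184 or 30 nM MAFP, allowing 40 minutes for covalent inhibition to develop. That suffices to enhance responses in rat mesenteric arteries, but the upper limits are uncertain even there, and your vessel and constrictor differ. Hold contracted rings in inhibitor or vehicle, without 2-AG, for an entire curve's length. If treated rings sag more, reduce the dose and repeat before proceeding.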